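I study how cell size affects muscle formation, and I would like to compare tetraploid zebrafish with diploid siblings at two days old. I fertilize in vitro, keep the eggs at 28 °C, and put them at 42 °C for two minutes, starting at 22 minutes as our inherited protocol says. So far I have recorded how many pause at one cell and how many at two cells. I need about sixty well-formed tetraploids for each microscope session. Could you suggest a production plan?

The usual approach is to keep the inherited time and scale up from the stall counts, but those counts do not predict how many embryos will be well formed. Heat at quite different times blocks the second centrosome duplication while DNA replication continues. Whether the embryo stays healthy depends on the stage heated, and you can lose around two thirds of clean stalls by the next day.

Your most useful change is to start at 18 minutes. That targets the roughly two-minute interval when pronuclear fusion is finishing and prophase has not begun. At 22 minutes, mitosis is starting and tolerance is lower. The size of the benefit is uncertain, and your embryos may run slightly early or late, so check it as follows.

1. Continue fertilizing in vitro at 28 °C. Use a mesh-bottomed tube for quick transfers between baths.
2. Fix unheated embryos every two minutes from 10 to 30 minutes. Locate the end of fusion by staining DNA, α-tubulin and γ-tubulin.
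3. Divide several clutches among starts two minutes apart around that stage. Include the established times of about 13 and 22 minutes. Do not interpolate across wider gaps, which can hide the peak.
4. At 35–45 and 50–60 minutes, collect embryos one division behind controls. Keep both stall types, since either can develop normally. Remove those with irregular furrows or acellular patches.
5. Score morphology at one day and again before imaging. Skip swim bladder scoring, because tetraploids die by about five days whatever the timing.
6. Multiply the fraction stalling cleanly by the fraction of those normal at one day, then by the fraction of those still usable at two days. Divide sixty by the best repeatable yield to find how many embryos to treat.
7. Verify tetraploidy in a sample with spreads, expecting 100 chromosomes against 50 in diploid siblings.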